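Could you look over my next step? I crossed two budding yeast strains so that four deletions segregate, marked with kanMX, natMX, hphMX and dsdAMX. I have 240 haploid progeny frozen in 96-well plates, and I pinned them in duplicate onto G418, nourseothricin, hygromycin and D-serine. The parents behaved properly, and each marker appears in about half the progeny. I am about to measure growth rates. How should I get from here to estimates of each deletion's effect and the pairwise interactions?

Before fitting anything, genotype the dsdAMX locus by PCR in all 240 strains. D-serine calls can be wrong much more often than antibiotic calls. The selection depends on nitrogen source and uptake, so noncarriers might grow and carriers might struggle.

Your checks cannot exclude this. Duplicate pins repeat systematic mistakes, the parents represent only two backgrounds, and opposite errors cancel in a segregation ratio. With balanced alleles and a random, symmetric error rate e, that locus's effect and interactions are multiplied by about 1 − 2e. One wrong call in ten would cost a fifth of the signal, and errors tied to fitness can create false interactions.

1. Keep the antibiotic scores, and mark the D-serine scores as provisional.
2. Run colony PCR from the stocks you will phenotype. Combine a flanking primer with one in the cassette and one in the native gene, so that the alleles give different product sizes. Include both parents and a no-template control.
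3. Repeat blank reactions. If both bands appear, restreak the strain and check its ploidy.
4. Check the antibiotic loci by PCR in about 30 strains spanning the genotype classes, and type everyone at any locus with a confirmed error. Zero errors in n strains only bounds the rate below roughly 3/n at 95% confidence.
5. If you have expression or sequencing data, confirm that deleted genes give only background signal.
6. Tabulate plate calls against molecular calls. Look for clustering by direction, plate or background, and retest disagreements from single colonies.
7. Store plate, molecular and final calls separately. Leave unresolved calls missing, recheck segregation, and fit your model to the final calls.

Evidence on how often these errors occur is thin, so measure your own rate. Once plates have matched PCR across your genotypes on your medium, plate scoring alone is reasonable.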